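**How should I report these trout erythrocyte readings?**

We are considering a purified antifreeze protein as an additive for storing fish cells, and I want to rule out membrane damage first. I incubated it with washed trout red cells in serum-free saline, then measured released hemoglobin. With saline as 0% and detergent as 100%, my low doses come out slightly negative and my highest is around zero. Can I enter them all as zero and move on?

**Best answer**

Keep those negative values, because they suggest that your protein protects cells from lysis occurring in saline alone. The return to zero at the top dose could then reflect damage offsetting that protection. Your present controls cannot settle this.

Rerun the series with a bovine serum albumin (BSA) partner for each dose, made in identical saline. Use equal molar concentrations, and add equal-mass controls if your protein is much smaller than BSA. Include saline, detergent and a sample taken before incubation. Then let BSA define zero:

% hemolysis = 100 × (A_antifreeze − A_BSA) / (A_detergent − A_BSA)

Here A is the supernatant absorbance. List the saline value separately. Should a small positive signal emerge, check that it grows with dose and holds against an inactive mutant or another inert protein, since albumin may just be the better stabilizer.

This advice rests on practical observation and known albumin effects, so I can't say how large the effect is in trout. Compare saline with BSA at your working temperature. If they agree, your original baseline was fine.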